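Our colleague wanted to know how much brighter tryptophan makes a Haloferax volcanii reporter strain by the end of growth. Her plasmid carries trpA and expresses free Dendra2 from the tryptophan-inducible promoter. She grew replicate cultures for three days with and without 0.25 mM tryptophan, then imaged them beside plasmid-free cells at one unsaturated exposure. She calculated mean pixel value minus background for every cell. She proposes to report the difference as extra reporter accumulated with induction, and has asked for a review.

Her analysis is appropriate. Stationary cultures need more careful interpretation when the tag is attached to a stable protein that assembles, such as FtsZ1. In that case, leak can produce dim spots in as many cells as continuous induction produces bright, probably aggregated foci, and regrowth helps to tell them apart. Her construct makes Dendra2 alone, which has no polymerizing partner and is expected to stay diffuse. There is no reason to add spot classification or a clearance time course.

She should proceed by averaging the background-corrected values within each culture and subtracting the plasmid-free average to remove autofluorescence. She can then report induced minus uninduced fluorescence, with uncertainty calculated across independent cultures. A fold change is also reasonable if the uninduced signal stands clearly above the plasmid-free level. A logarithmic plot of the cell intensities and example images on one display scale will complete the figure.

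Any reporter made without tryptophan properly belongs in her control, because she is asking what induction adds by day three. The comparison can be written up as planned.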